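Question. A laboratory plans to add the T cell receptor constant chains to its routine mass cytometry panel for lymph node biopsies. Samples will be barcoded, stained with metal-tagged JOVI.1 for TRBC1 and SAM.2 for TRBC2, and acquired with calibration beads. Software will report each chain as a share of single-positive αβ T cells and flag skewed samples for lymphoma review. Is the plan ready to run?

Model answer. The two reported shares must total 100%, however many cells go undetected. A calculation of that kind conceals unequal sensitivity: the poorly labelled class shrinks, while the output still looks complete.

TRBC2 is the class at risk. In indirect fluorescent staining, SAM.2 can score substantially fewer cells than JX1.1, so one clone cannot simply stand in for another. The evidence differs between laboratories, and metal conjugates may behave differently, making this grounds for a check. If cells are missed, reactive nodes will lean falsely towards TRBC1, and a TRBC2 expansion may be understated. The formula also discards any tumour cells lacking both chains.

The plan therefore needs validation first. Run the full panel on cells from several healthy donors and plot one chain against the other for live, single CD3+TCRγδ− events. There should be two distinct clusters, around 1–2% double positives and at most about 3% double negatives. A plausible ratio alone is insufficient. Abundant double negatives alongside well-resolved TRBC1 call for testing another reagent, such as JX1.1 or KFNM.

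Treating TRBC1-negative cells as TRBC2+ is acceptable only in healthy material with two clean peaks. For biopsies, retain both validated stains, divide by all αβ T cells and list double negatives separately.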